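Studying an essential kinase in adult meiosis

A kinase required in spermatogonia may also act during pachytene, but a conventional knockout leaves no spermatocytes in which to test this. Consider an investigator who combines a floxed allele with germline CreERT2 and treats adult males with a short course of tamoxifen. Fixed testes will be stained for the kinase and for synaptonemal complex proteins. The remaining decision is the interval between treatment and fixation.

The best interval is the shortest that gives adequate depletion. Protein turnover can empty spermatocytes of a kinase within days, independently of division. Where deficient cells die and are not replenished, longer intervals increasingly sample cells with an intact gene, understating the defect.

Because timing depends on the gene, fix pilot testes every 48 hours for eight days, beginning at the final injection. Measure both pachytene cells per tubule and their kinase-negative fraction. Adopt the earliest interval at which most lack the kinase while abundance still approaches that of tamoxifen-treated controls.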